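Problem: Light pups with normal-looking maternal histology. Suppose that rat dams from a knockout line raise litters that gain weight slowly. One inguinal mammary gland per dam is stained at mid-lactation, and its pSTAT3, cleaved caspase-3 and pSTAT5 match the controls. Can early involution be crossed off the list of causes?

Not yet, because one gland cannot vouch for the others. In fostering mice that lack STING function throughout the body, thoracic #3 glands involute while inguinal #4 markers stay normal. A similar split in your rats is only a hunch, but it is cheap to check. Take thoracic and inguinal glands from every mutant and control, and compare genotypes separately at each site. Look for alveolar loss with more pSTAT3 and cleaved caspase-3 and less pSTAT5. Inspect the remaining glands too, and keep involution on your list until both sites and that inspection are clear.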